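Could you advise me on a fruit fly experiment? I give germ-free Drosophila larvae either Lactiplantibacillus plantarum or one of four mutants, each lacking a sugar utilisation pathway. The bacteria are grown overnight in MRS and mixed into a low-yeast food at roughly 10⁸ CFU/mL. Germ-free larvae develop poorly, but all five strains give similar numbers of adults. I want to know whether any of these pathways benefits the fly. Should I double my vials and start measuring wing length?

Change the inoculum first. That many broth-grown cells probably supply ready-made nutrients, covering for whatever a mutant cannot make. Extra vials and wing measurements leave that supply intact. A small inoculum must build its biomass from the food, which tests its metabolism.

Run the parent and all mutants at about 10³ and 10⁸ CFU/mL together, with equal food and germ-free controls. Wash the cells and plate to verify doses. If the parent is unreliable at 10³, raise the dose until it works. Start with five independent replicates, scoring adults, stalled larvae and deaths daily. Count viable bacteria in the food over time and in late larvae.

Fit a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, adding a vial effect, and make corrected mutant–parent comparisons within each dose.

Fewer adults despite normal bacterial counts suggest a metabolic contribution, which you should confirm by complementation. Reduced counts may simply mean poor growth or colonisation. Evidence for masking is limited to fatty acid degradation in one mosquito, so look for a low-dose defect that disappears at 10⁸ to establish it in flies.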